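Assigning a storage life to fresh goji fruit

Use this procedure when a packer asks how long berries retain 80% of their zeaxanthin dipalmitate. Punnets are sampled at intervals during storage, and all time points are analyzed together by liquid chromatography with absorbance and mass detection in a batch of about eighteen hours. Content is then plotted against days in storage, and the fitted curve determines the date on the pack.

Most analysts refrigerate queued vials to protect the pigment, but cooling can itself halve this ester's signal in about six hours. If the oldest fruit is injected last, that loss masquerades as decay and shortens the assigned life. Step 1 therefore matters most.

1. Put the autosampler at 20 °C, whatever the previous user chose. The ester seems to crystallize in the cold, even with methyl tert-butyl ether (MTBE) in the vial.
2. Extract about 80 mg of fruit per mL of 2:1 ethanol:hexane, because loads over 150 mg/mL risk saturation. Include 0.1–0.2% butylated hydroxytoluene as your defense against oxidation. Partition with water and hexane, then extract again with hexane to collect the remainder.
3. Blow down under nitrogen and bank each time point dry at −20 °C, so that nothing is stored in cold solution.
4. Reconstitute at the last moment with one volume of MTBE followed by two of ethanol, totaling 0.9 mL per 50 mg of fruit, and filter. Skimping on MTBE depresses the diester peak. Add a tenfold dilution if that peak dominates, as it may overload the detector.
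5. Rehearse the full eighteen hours by injecting your strongest extract hourly from the moment of loading. Fit area against time for each compound, and take 100 × slope / intercept as its percentage drift per hour. Loss rates are only approximate, and stability beyond about a day is unestablished.
6. If the diester sinks while free xanthophylls do not, inspect the 450 nm trace, where a similar drop points away from the ion source. Reinject after warming to room temperature and mixing. A rebound suggests precipitation and calls for dilution, a warmer tray, or as much extra MTBE as peak shape tolerates.
7. Once areas are steady, measure repeatability and derive one limit for trend and another for scatter. Mass signals may scatter by about a fifth, so an assumed 5% would overstate your certainty.
8. Only then run the storage series and find where its curve crosses 80%.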